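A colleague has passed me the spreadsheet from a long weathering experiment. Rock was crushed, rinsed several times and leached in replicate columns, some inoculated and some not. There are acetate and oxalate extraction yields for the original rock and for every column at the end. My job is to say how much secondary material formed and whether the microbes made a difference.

A quick final-minus-original figure would understate secondary formation and could even fall below zero. Despite rinsing, freshly crushed rock can be more extractable than weathered rock, probably because its reactive surfaces have yet to leach away. That cause is unproven, though I can check the leachates for an early pulse consistent with it.

I will therefore show both sets of yields simply as acetate-extractable and oxalate-extractable pools. For the microbes, I will subtract the equally leached uninoculated mean from the inoculated mean. This gives a relative effect and leaves absolute formation unresolved.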